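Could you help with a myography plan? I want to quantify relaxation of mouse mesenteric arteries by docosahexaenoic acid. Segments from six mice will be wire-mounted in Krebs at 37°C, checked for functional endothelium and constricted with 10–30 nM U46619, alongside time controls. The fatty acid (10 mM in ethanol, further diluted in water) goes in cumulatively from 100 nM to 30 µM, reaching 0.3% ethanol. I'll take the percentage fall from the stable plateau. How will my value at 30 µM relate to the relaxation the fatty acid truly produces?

Picturing the artery's experience, I see it dissected, stretched, warmed, tested and then held in U46619 for perhaps half an hour while the doses accumulate. My first question is whether it would still be equally constricted at the end without any fatty acid, since fading tone would count as relaxation. U46619 usually sustains contraction well, and the stable plateau and time controls would expose any drift.

Meanwhile, the artery meets rising ethanol, reaching about 50 mM at 0.3%. That can affect endothelium and smooth muscle, so I can't assume it is inert. However, only the last addition reaches this level, and I would expect a shift of roughly a few to ten percent of tone. To explain a substantial response, ethanol would have to remove tens of percent, which is unlikely. Giving the time controls matching ethanol additions measures both effects together.

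I also wonder whether the muscle has time to respond. The fatty acid must partition into the tissue, so relaxation can take several minutes, and an early reading would understate it. Waiting for each response to level off deals with that.

I expect your value at 30 µM to be a good estimate of the relaxation that docosahexaenoic acid truly produces against U46619 tone at that nominal concentration. Drift and ethanol should shift it only slightly. Go ahead, read the settled response, and subtract any fall in the ethanol-matched time controls at the same elapsed time.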